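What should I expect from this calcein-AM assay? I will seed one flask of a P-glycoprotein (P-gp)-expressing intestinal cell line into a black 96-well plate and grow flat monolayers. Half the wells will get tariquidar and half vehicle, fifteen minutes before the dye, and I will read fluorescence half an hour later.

Best answer. Your signal has to be created by esterases, so it is fair to ask whether the groups could differ in making it. Unequal production would masquerade as unequal export. That probably explains why colonoids from colonized mice can outshine germ-free ones despite greater P-gp expression, since colonization can also induce carboxylesterases. Those structures pump into an enclosed lumen, too.

Your wells, however, share one cell population and receive only a brief inhibitor exposure. Hydrolysis is comparable, and the pump faces the medium. These are the conditions in which calcein-AM works well.

Expect the tariquidar wells to be brighter. Subtract background, divide by the vehicle signal, and read the increase as P-gp inhibition.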